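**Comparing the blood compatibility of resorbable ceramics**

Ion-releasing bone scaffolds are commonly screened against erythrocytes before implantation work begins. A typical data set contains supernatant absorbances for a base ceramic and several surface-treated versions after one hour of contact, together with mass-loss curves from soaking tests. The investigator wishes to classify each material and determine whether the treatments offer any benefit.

Such absorbances arise from hemoglobin that escaped before the cells were removed. They record only the damage accumulated by that moment, whereas a reactive ceramic continues to modify the solution. Uniformly low early values can therefore precede 24-hour values ranging from negligible to tens of percent. Mass loss cannot supply the missing information, since the fastest-degrading scaffold may be the least hemolytic. Classification requires both an early and a late measurement.

1. Assign independent triplicate tubes to 1 hour and 24 hours, ideally using blood from several donors. Additional sets at 3 and 8 hours help locate the onset.
2. Standardize mass, volume and buffer. One provisional loading is 90 mg per 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline.
3. Provide a saline negative control, a water-lysed positive control and cell-free scaffold blanks for every interval. Early controls cannot correct for overnight cell deterioration or particle shedding.
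4. Incubate at 37 °C, sediment the cells, and recentrifuge the supernatant.
5. Obtain A by subtracting absorbance at 700 nm from that at 541 nm and then deducting the appropriate blank.
6. Compute percent hemolysis as 100 × (A_sample − A_negative)/(A_positive − A_negative), using controls of equal incubation age.

Both values belong in the report, and the 24-hour value governs the comparison. The conventional categories, non-hemolytic below 2% and hemolytic above 5%, originate in short assays and need cautious application.

A run with appreciable lysis in its overnight negative control should be repeated with fresher erythrocytes. When all materials approach complete lysis, a smaller load or intermediate interval is needed. Supernatant pH should be recorded, and a 24-hour exposure of scaffolds to dilute lysate should be included to reveal hemoglobin adsorption or breakdown.

Delayed lysis is not yet widely documented, so its timing and extent must be established for each ceramic. Released ions, alkalinity and phosphate uptake remain unconfirmed explanations. Without plasma or fluid exchange, the assay probably magnifies injury and cannot prove harm in vivo. Extended incubation is less important for inert materials or transient blood contact.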